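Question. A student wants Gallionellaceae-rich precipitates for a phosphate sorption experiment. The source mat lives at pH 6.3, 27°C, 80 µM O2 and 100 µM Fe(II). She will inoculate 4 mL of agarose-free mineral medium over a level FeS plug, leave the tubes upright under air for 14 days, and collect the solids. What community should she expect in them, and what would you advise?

Model answer. These cells produce something heavy, and nothing holds it up. Wherever cells cling to a sinking product, they can be carried out of the part of a gradient that suits them. Here the oxides probably drag the iron oxidizers onto the FeS, which has almost no oxygen. She should expect Gallionellaceae to be a minority, roughly a third of bacterial 16S copies at best, and could wrongly credit them with the sorption properties of a mixed community.

She should give the solids an FeS-free shelf by setting 0.5–0.8 mL of FeS agarose at 45° on one side of a plain 0.5% agarose base. She should then add 4 mL of medium matched to the site's major ions, keep the air headspace, and check in uninoculated tubes that shelf O2 and Fe(II) resemble field values. Her sorption material should come from that shelf.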